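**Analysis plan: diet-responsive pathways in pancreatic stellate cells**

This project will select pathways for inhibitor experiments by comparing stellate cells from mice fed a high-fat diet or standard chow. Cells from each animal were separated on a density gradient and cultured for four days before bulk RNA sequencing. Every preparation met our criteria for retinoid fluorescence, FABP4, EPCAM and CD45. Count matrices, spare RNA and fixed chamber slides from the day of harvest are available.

**Composition will be established first.** Our acceptance criteria cannot detect mesothelial cells, which may account for something like a third of a gradient isolate. That figure is uncertain, and if the fraction differs between diets, it could masquerade as pathway regulation.

1. For every library, we will plot the mesothelial transcripts Msln and Upk1b beside the fibroblast transcripts Dpt and Ly6a, confirming them by qPCR. Substantial Msln and Upk1b will be read as a mixture. Krt19 will not be assumed to indicate ducts, since mesothelium also expresses it.
2. Slides will be co-stained for GPM6A and SCA1, with each scored as a share of all nucleated cells.
3. If mesothelium is negligible, differential expression and pathway ranking will proceed. Otherwise, results will be reported as coming from mixed cultures, and hits that track the GPM6A-positive share will be flagged.
4. Candidates from mixed cultures will advance only after confirmation in new isolates sorted for SCA1 and retinoid, excluding F4/80, CD31 and CD45. These must show sharply reduced Msln and Upk1b with Dpt preserved.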